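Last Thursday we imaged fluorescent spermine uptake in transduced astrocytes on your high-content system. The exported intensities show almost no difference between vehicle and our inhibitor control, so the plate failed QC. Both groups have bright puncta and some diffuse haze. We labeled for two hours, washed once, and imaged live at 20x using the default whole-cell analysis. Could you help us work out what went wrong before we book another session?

Most likely, surface-bound and nonspecifically endocytosed probe masked the transport signal. Two hours allows plenty of both, and one wash removes too little. Puncta alone aren't diagnostic, since transported probe also collects in vesicles.

We would address these in order:

- Reduce background by labeling with about 1 µM probe for 15 to 30 minutes, washing three times, and imaging in phenol red-free medium. If serum is present, use heat-inactivated serum to limit probe oxidation.
- Inhibition may have been incomplete. Titrate fresh inhibitor, preincubate for 30 minutes, and keep it present during labeling. Which inhibitor and transgene did you use? Benzyl viologen can leave uptake through overexpressed ATP13A4 unchanged, so for that pairing, try the competing substrate MGBG (10 µM, 30-minute pretreatment).
- Default masks often fit flat astrocytes poorly. Check the outlines, subtract local background, exclude dead cells, and score puncta and cytosol separately.

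Start by reanalyzing Thursday's images, checking for saturated pixels too. Then run a small pilot at 15, 30 and 60 minutes, comparing vehicle, inhibitor, 100-fold excess unlabeled spermine and labeling at 4°C. Check viability, since excess spermine can kill cells overexpressing a transporter. Include transduced cells without probe to reveal autofluorescence or reporter bleed-through.

If spermine competes but the inhibitor doesn't, change inhibitors or use competition as your QC control. A bright 4°C signal indicates surface binding, while cold-sensitive signal that resists competition suggests bulk endocytosis.

Book once the controls separate, ideally using 40x confocal with a far-red cell mask. If haze persists, flow cytometry is a good fallback.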